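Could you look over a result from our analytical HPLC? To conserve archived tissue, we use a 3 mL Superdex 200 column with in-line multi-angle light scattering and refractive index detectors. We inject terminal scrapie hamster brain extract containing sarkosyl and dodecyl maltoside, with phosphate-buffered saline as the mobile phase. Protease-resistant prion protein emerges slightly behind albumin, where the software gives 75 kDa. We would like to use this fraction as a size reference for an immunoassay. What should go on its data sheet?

Measure the fraction's sedimentation before assigning it a mass. Your two readings may share one cause. Large prions appear to adsorb to the matrix in detergent-free buffer and come off when the injected micelles pass, near albumin. Those micelles can outnumber protein particles ten thousandfold and dominate scattering. Laboratories have had mixed results, so test your preparation as follows.

1. Assay fractions from before the void until well past the micelles, labeling them only by volume.
2. Inject a matching detergent blank. If it reproduces the scattering peak, you cannot assign 75 kDa to protein. Estimate micelle concentration as (total detergent − critical micelle concentration) / aggregation number.
3. Rerun with both detergents in the mobile phase. A shift toward the void suggests adsorption and need not mean reassembly.
4. Give most effort to sucrose or iodixanol velocity gradients of the load and peak, alongside monomer and size standards. Include one containing detergent. Match sample density to the gradient top to avoid reaggregation at an interface. Small oligomers remain high, while large multimers travel down.
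5. Assay before and after 300 kDa ultrafiltration. Heavy loss is only supporting evidence, since membranes also adsorb protein.
6. For an approximate mass, spin samples and standards without a gradient at several forces for a fixed time. Find the force giving each a top-to-bottom supernatant concentration ratio of 0.5. Fit log mass against log force for the standards and extrapolate. Elongation and bound lipid probably make this estimate low.

Late-disease particles like yours are mostly hundreds of kilodaltons to megadaltons, depending on the lab, although a minority could be small. Small oligomers can predominate early in infection or after in vitro amplification.

Put the source, stage and standards on the sheet, with the sedimentation bound if the methods disagree. Until then, write "size undetermined, probably large multimers".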